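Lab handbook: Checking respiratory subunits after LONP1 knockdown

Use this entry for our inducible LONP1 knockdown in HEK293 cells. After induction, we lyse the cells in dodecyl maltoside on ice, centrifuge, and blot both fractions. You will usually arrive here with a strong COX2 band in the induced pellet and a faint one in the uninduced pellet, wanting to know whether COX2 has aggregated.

1. Halve each fresh lysate, because detergent alone leaves dispersible material pelleting alongside resistant aggregates.
2. **Sonicate one half in detergent before spinning**, starting with eight 5-second pulses on ice. This can release most pelleting COX2 and reverse your conclusion.
3. Spin both at 20,000 × g for 15 minutes at 4°C, so their pellet/(pellet + supernatant) values are comparable.
4. Confirm that aggregated CLPX stays pelleted while SOD2 and VDAC dissolve, which validates the power setting.
5. Take a surviving excess over uninduced cells as supporting aggregation. Record released COX2 as detergent-insoluble but sonication-sensitive.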